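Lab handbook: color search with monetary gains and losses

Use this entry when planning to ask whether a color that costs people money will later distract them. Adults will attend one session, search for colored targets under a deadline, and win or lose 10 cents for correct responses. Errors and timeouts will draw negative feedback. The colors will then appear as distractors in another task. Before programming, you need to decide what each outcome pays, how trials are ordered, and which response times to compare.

1. Leave misses free. It is tempting to make them cost more than correct responses so that people keep searching, but finding the loss color then saves money, and you reward the attention you meant to punish. In single-session speeded color search with these stakes and feedback, people average about two-thirds correct on the loss color anyway. That is close to an unpaid color, although responding slips late.

2. Counterbalance three colors across roles, so that hue cannot explain the result. Correct responses to the loss color pay −10 cents 80% of the time and +10 cents otherwise. Reverse this for gain, and pay nothing for neutral.

3. Use a $10 starting balance, about 600 trials, an 800 ms deadline and undisclosed payoff rules. Beep after errors and show "Too Slow" after timeouts. Continued responding is not established with silent misses, disclosed rules, larger or certain losses, longer deadlines or longer training.

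4. Always present the color with the fewest correct responses, breaking ties randomly. This matches successful practice to within one response. Accuracy stays unequal, so allow roughly 20% more loss than gain trials.

5. Test the colors as distractors in an unrewarded shape search, subtracting response time with the trained neutral color. An untrained baseline can make having been a target look like an effect of loss. After this training, the gain color adds roughly 15 to 20 ms, while the loss color slows search no more than neutral.

6. Pilot the full training before the main study, because absent distraction means little if the loss was never learned. Plot accuracy and timeouts by color, block and person. Ask which color lost money and whether people deliberately skipped it.

7. If responding collapses, first try smaller stakes or shorter training. If neither behavior nor answers show learning, strengthen training. If either does and people still respond, proceed with matched counts.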